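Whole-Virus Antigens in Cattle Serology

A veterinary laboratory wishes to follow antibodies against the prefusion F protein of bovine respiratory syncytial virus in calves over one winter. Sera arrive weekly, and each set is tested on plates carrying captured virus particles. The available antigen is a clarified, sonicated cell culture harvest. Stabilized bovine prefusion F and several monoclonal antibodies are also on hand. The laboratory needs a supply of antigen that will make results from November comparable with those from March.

The usual first choice is to refrigerate the harvest untreated, on the reasoning that chemicals damage epitopes. Yet F changes shape spontaneously and never changes back. In human RSV A2 grown in Vero cells, sonication can leave little prefusion protein, and about three days at 4 °C removes nearly all of it. These expectations have a narrow experimental basis, so both the timescale and the concentrations below must be checked for bovine virus.

Begin by establishing two detectors, one specific for prefusion F and one recognizing both conformations. AM22 and motavizumab fill these roles for human RSV, but their binding to bovine F needs confirming. The capture antibody must interfere with neither. Run dilution series of sample and stabilized standard, and choose an absorbance within each detector's linear range. Then calculate:

Concentration = standard concentration at that absorbance × sample dilution factor at that absorbance.

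Relative prefusion level = prefusion-specific concentration ÷ total F concentration.

Next, let this ratio determine when to harvest, with 60 hours after infection as an initial trial. Replace sonication with scraping and cold clarification, and test without delay. The particles must be used or fixed that day.

For a winter's supply, expose fresh aliquots to graded formaldehyde concentrations at room temperature for 12–24 hours, alongside an untreated control. Center the series near 0.05% and extend it past 0.016% and 0.18%. Weak fixation allows refolding to continue, while strong fixation eliminates binding by both detectors. Adopt the midpoint of the interval preserving ratio and total F, noting whether percentages denote formaldehyde or formalin. Dialyze into 550 mM sodium chloride, because low ionic strength may trigger refolding, and hold at −80 °C. Inactivation requires its own test.

Finally, follow fresh, aged and fixed samples across the season. A fall in prefusion-specific signal alone, with the standard still detected, marks conformational loss. A fall in both points to overfixation, antigen loss or capture failure.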